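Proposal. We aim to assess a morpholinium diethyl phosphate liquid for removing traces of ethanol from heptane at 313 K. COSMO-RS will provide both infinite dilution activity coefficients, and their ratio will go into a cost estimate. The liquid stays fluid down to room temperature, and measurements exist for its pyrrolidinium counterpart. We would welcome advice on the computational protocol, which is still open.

Review. A salt might be expected to freeze in the extractor, but this one is fluid well below your working temperature. My concern is that one method will be asked for actual values for two chemically unlike substances. A partly fitted model can have different biases for different classes, so they need not cancel in a ratio, and buying a better calculation of its inputs need not shrink them.

For COSMO-RS, the probable reason is that the interaction model holds accuracy back. The resulting errors cannot be deduced from that, but in these liquids BP-TZVPD-FINE can be close for ethanol and about tenfold high for heptane. That would inflate the heptane-to-ethanol ratio and flatter the process. BP-TZVP tends to be low for alkanes and about threefold high for alcohols, so it could condemn a good solvent.

Please choose by solute family. Start with BP-SVP-AM1 for heptane, since the cheapest level tends to come closest for hydrocarbons, running less low than BP-TZVP. Start with FINE for ethanol, as you would for ketones and ethers.

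Not every laboratory sees this pattern, so test all three levels against the pyrrolidinium measurements, on an ion-pair basis. For alkanes and alcohols separately, adopt the level with the smallest root mean square of ln(predicted/measured). Then repeat the costing with each coefficient halved and doubled, because errors of about that size can remain.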